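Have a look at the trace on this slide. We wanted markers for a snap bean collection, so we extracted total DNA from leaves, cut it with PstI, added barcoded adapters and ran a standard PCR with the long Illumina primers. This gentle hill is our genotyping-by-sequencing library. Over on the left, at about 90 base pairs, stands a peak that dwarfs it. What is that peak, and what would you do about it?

Most of you will say primer dimer. But length doesn't tell you where a molecule came from. Leaves contain many copies of mitochondrial DNA, and in these bean libraries that is the probable template. The primers apparently stick partway and make a short product that outruns your library. That mechanism is an inference, and the evidence doesn't extend to other crops.

You attack it twice. First, remove template. Put frozen, ground young leaf into 100 millimolar Tris-HCl, pH 8, with 50 millimolar salt as NaCl, 1% beta-mercaptoethanol and, crucially, 0.5% Triton X-100, which bursts organelles. Spin for ten minutes at 200 g and extract just the nuclear pellet.

Second, anneal at 72 degrees, provided your primers are long enough. Give it two minutes at 95, about 24 rounds of twenty seconds at 95 and twenty at 72, then five minutes at 72. See whether the peak has dropped, and only then gel-purify 200 to 500 base pairs.

Do you doubt the source? Try water alongside lambda, nuclear, chloroplast, mitochondrial and total DNA. If mitochondria are responsible, only the last two should give the peak.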